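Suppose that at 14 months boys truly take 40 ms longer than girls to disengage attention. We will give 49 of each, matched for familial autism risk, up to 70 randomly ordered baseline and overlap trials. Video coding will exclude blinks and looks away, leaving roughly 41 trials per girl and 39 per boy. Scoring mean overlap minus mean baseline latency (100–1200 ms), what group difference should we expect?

Subtracting baseline from overlap latency removes delays common to both conditions, including general saccadic speed and any fixed recording lag. Random ordering spreads fatigue across the conditions. What might fail to cancel is selective loss of slow overlap trials.

The 1200 ms limit is one route, since slower boys would lose slightly more of their longest responses. Typical latencies at this age are roughly 300 ms for baseline and 400 to 600 ms for overlap, so the limit lies well out in the tail. If a 40 ms shift pushed an extra half to one percent of trials beyond it, each about 700 ms above the mean, the difference would shrink by roughly 4 to 7 ms. Erasing it would require much more frequent prolonged fixation than is likely here.

Video exclusions are another route, because boys retain two fewer trials. A smaller count does not itself bias a mean. The additional lost trials would have to be concentrated in one condition and have unusual latencies. Blinks and looks away should affect both conditions, and even one extra lost overlap trial in twenty, 100 ms slower than average, would shift the score by only about 5 ms.

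The expected result is therefore a disengagement score about 40 ms longer in boys, perhaps a few milliseconds less after trimming. With a rough between-child standard deviation of 100 ms, the standard error would be about 20 ms, so a single study could land noticeably to either side and miss significance.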